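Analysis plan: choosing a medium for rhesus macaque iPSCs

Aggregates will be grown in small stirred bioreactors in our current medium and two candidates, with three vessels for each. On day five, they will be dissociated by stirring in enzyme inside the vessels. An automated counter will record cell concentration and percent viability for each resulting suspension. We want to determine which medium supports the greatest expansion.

Harvest counts arise from growth followed by survival of dissociation. Lysed cells escape counting, so a new medium can lose a third to two-thirds at harvest with viability above 80%.

We will therefore estimate growth from a well-mixed pre-harvest sample, digested equally long without stirring. Recovery will be total harvested cells divided by the product of sample-derived culture density and remaining volume.

Recovery below the current medium's replicate range will suggest shear sensitivity rather than overdigestion, because enzyme exposure matched. That explanation is tentative, particularly for macaque cells, and we will test it with slower stirring.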